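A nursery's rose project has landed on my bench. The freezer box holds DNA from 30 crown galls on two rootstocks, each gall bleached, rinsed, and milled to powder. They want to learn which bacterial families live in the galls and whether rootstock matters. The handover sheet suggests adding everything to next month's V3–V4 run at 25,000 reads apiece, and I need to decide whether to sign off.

I can't approve that yet. Milled gall is mostly rose, and its plastid and mitochondrial rRNA genes could leave me just a few hundred bacterial reads per sample.

First I'll sequence a few extracts using V5–V7 primers that disfavor chloroplasts, 799F/1193R, with the longer mitochondrial band removed. This sometimes clears the host and sometimes barely helps, for reasons nobody has pinned down, so I must count the bacterial fraction myself. If it's high, I'm set.

Otherwise, I'll align the surviving organelles' rose sequences against diverse bacteria and order host-specific blockers that melt above my primers, with 3′ C3 spacers so they can't be extended. I'll try 1–2 µM against 0.2 µM primers in the first PCR, adjusting dose and annealing together, then clean, size-select, and index. If both organelles need blocking, something like twentyfold enrichment is plausible.

Three blocked and unblocked pairs plus a blank will let me check enrichment and taxon loss, though subtle bias could escape me. After that I'll fix one protocol for both rootstocks and budget the rarefaction plateau depth divided by my lowest bacterial fraction.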